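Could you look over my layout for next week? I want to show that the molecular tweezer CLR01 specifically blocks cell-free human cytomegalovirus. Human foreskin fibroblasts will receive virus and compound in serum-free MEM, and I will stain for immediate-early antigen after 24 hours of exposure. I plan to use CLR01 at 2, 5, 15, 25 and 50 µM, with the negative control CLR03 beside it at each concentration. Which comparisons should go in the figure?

Under these conditions, CLR03 lowers metabolic viability within a day once it exceeds about 17 µM, whereas the cells tolerate CLR01 at 50 µM. Your top two pairs would therefore lack an inert control. The antigen stain may give you no warning, since infection readouts can look normal while viability falls.

Keep both compounds at 2, 5 and 15 µM, and add vehicle wells. That gives you enough room to show specificity, because CLR01 can halve infection at around 2 µM, where CLR03 is inactive. At 25 and 50 µM, run CLR01 against vehicle.

Set up a companion plate with the same medium and doses for MTT and nuclear counts at 24 hours. Confirm that CLR03 resembles vehicle in viability, cell number and antigen staining. Resist adding serum to protect the cells, as 20% fetal calf serum abolishes CLR01's antiviral activity.

In the figure, rest the specificity claim on the three lower pairs, and label the two highest CLR01 doses as controlled by vehicle only.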